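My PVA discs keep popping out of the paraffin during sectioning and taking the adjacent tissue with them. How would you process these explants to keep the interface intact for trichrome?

I'd switch to glycol methacrylate resin for the interface sections. PVA shrinks and hardens during dehydration and takes up almost no wax, so the blade meets a hard, unanchored lump. Glycol methacrylate infiltrates hydrated materials much better and supports gel and tissue together.

- Excise the disc with 3 to 5 mm of surrounding tissue, pin it flat and fix in neutral buffered formalin for 24 to 48 hours.
- Bisect it after fixation with one stroke of a fresh razor, keeping pieces 2 to 3 mm thick.
- Dehydrate through 50, 70 and 95% ethanol for one to two hours each, and skip xylene. A kit such as JB-4 tolerates the remaining water.
- Infiltrate at 4 °C for two to three days with three changes, then embed cut face down and polymerize with air excluded.
- Cut at 2 to 4 µm on a glass or tungsten carbide knife, float on room temperature water and dry onto charged slides.

The catch is that this resin can't be removed, so Masson's trichrome stains weakly with standard timings. Mordant in Bouin's, lengthen the dye steps and work out the conditions on a spare specimen.

If you lack resin equipment or also need immunostaining, use frozen sections. Take fixed tissue through 15 and 30% sucrose, soak it overnight in OCT, freeze quickly and cut at 10 to 14 µm near minus 20 °C. Adhesive transfer tape holds the disc in place. Mordant overnight at room temperature, since hot Bouin's tends to lift sections.

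For your existing paraffin blocks, face them and soak on wet ice for 15 to 30 minutes to soften the PVA. Cut slowly with a fresh blade, meeting the disc's narrow end first, and resoak every few sections. Even if the disc drops out during staining, you can still measure the capsule wherever its inner cell layer is intact.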